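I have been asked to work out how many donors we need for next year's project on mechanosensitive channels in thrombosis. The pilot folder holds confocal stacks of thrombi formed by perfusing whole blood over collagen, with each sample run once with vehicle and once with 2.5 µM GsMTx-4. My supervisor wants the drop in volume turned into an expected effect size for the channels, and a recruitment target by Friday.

I should take the effect size from a new pilot comparing NF449 plus GsMTx-4 against NF449 alone. Our dose of GsMTx-4 also trims P2X1 calcium responses by about 40%, and this ATP-gated channel helps thrombi grow in whole blood. The existing drop may therefore be too generous, leaving me with too few donors.

First I need proof that 1 µM NF449 abolishes the response to 10 µM α,β-methylene ATP. I will use washed, Fura-2-loaded platelets with external calcium and 0.32 U/mL apyrase to prevent desensitisation. The 40% is only a rough guide, so our peptide goes into that assay too.

Then each donation gets four solvent-matched runs: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and both (NG). My effect per donor is 100 × (1 − NG/N), whose mean and spread feed the power calculation. I will also list 100 × (N − NG)/C, the loss relative to untreated volume.

The proposal should call this the P2X1-independent, GsMTx-4-sensitive component. Friday's target will have to be provisional.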